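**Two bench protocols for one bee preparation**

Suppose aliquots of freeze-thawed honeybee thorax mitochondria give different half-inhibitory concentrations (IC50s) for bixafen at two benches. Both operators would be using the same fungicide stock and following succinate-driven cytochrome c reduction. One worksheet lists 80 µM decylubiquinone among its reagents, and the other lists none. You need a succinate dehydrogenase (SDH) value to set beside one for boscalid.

**Explanation:** Decylubiquinone changes the strength of bixafen inhibition in freeze-thawed honeybee mitochondria. Both operators could be measuring correctly, so repeating or averaging their curves will not resolve the disagreement. Rivalry for the quinone-binding site is a probable but unproven reason.

**Procedure:**

1. Prepare one mixture containing 10–25 mM phosphate at pH 7.4–7.8, 0.1 mM EDTA, 10 mM succinate, 0.3–1 mM cyanide and 3 µM rotenone. Load similar uninhibited SDH activity into every cuvette.
2. Start reactions with 40–50 µM oxidized cytochrome c and record at 550 nm. Subtract the rate found with 10–20 mM malonate, an SDH blocker.
3. Make the decisive comparison. Near the IC50, run replicate fungicide and solvent-only reactions, both with and without 80 µM decylubiquinone. Within each condition, calculate percent inhibition as 100 × (1 − corrected fungicide rate/corrected solvent rate). Test boscalid separately, as it need not follow bixafen.
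4. Accept added quinone where inhibition is unchanged. Where it shifts, omit quinone or attach its concentration to the result. The reaction can run on the quinone already in the membranes.
5. Titrate both fungicides under the same conditions, up to 500 µM if they stay dissolved. Hold DMSO equal and below 25 µl/ml. The fitted IC50 describes the entire route through SDH, quinone and complex III.
6. Bypass SDH by replacing succinate with 20 mM glycerol-3-phosphate, and blank with the complex III blocker antimycin. If this rate is unaffected, assign the inhibition to SDH.
7. If it falls, either complex III or glycerol-3-phosphate dehydrogenase is affected. Measure complex III directly as decylubiquinol:cytochrome c reductase at a fixed, stated quinol concentration. The two control IC50s can differ about fivefold in either direction, so consider both.

**Reporting:** Name SDH as the main target when both controls far exceed the succinate IC50. If either comes close, as happens with bixafen in honeybees, say that complex III may contribute. Adopt the worksheet without added quinone at both benches.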